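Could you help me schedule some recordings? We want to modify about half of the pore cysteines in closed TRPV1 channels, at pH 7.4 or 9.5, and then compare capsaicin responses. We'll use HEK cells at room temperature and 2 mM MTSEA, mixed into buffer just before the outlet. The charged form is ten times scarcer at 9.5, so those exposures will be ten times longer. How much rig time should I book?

Hydrolysis is the usual fear in alkali, but mixing at the outlet leaves little time for it. My concern is that your timetable assumes a strongly driven process will slow in proportion to its input. When input is in surplus, much of it can disappear before the output moves. Insects injected with a very lethal bacterium can die as quickly from a mildly weakened mutant as from its parent, probably because either overwhelms their defences.

Your overwhelming dose may be the 2 mM MTSEA. If so, the long alkaline exposure will modify nearly every cysteine, and you will credit pH with a difference caused by unequal labelling.

At one site in closed TRPV1, millimolar modification is nearly saturated, apparently because it waits on a slow conformational change. Tenfold less charged reagent slows it only about twofold, and the extra thiolate at high pH need not speed it up. Pencil in doubled exposures, but book a pilot first, since your site may differ. Measure the time constant τ with 2 and 0.1 mM total reagent at each pH. Plot it against the inverse concentration of the charged form, and separately of the neutral form, leaving the intercept free. Use whichever puts all conditions on one rising line, and build the schedule around exposures of 0.7τ.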